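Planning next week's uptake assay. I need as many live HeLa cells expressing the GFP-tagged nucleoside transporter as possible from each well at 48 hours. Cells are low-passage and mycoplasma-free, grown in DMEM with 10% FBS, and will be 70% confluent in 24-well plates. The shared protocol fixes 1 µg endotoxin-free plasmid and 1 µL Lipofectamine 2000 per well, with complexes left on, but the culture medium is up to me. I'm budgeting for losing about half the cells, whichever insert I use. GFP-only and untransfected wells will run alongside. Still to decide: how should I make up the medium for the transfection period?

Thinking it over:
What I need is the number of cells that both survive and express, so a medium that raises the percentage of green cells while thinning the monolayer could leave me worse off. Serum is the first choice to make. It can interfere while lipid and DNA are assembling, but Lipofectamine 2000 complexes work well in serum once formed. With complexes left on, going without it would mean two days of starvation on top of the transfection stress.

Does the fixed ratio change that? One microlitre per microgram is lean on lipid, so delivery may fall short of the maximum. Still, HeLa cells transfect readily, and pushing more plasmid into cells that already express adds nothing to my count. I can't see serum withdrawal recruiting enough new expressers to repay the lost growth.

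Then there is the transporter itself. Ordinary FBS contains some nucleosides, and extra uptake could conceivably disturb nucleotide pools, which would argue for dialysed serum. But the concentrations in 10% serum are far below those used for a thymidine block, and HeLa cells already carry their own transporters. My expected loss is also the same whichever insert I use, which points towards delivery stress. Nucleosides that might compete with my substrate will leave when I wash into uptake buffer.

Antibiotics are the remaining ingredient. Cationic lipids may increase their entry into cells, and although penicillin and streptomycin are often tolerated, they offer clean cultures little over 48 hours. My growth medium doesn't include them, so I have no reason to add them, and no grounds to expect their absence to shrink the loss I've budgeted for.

Could something outside the usual recipe stop the stressed cells from dying? If they are undergoing apoptosis, a pan-caspase inhibitor should keep some alive until 48 hours, and an uptake assay gives me no obvious reason to avoid one. The benefit couldn't be predicted from principles. Experimental results suggest that such inhibitors can markedly improve survival after lipofection and also increase the proportion of cells expressing. That evidence is narrow, but plain medium risks wasting many usable cells.

I'll make up DMEM with 10% FBS, no antibiotics and 100 µM Q-VD-OPh, put 500 µL on each well 20 minutes before the complexes, and leave it until the assay. Triplicate transfections with matched DMSO will tell me whether the number of live green cells per well really rises.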